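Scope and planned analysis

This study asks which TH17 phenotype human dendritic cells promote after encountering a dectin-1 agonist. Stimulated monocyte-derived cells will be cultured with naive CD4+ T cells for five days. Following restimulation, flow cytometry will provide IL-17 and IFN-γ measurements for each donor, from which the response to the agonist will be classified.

The primary contrast will be 3 h versus 48 h of dendritic cell stimulation before T cell addition, paired within donors. A single early start could invert the classification, because TGF-β, which limits IFN-γ, takes many hours to become active.

We will tabulate overall IL-17+ frequency and the percentage of IL-17+ cells expressing IFN-γ. Parallel 3 h co-cultures will receive 20 ng/ml active TGF-β1. Co-production that recedes with both longer priming and supplementation will be reported as timing-dependent. Because support for 48 h is limited, reporter cells will verify TGF-β activity when co-culture begins.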